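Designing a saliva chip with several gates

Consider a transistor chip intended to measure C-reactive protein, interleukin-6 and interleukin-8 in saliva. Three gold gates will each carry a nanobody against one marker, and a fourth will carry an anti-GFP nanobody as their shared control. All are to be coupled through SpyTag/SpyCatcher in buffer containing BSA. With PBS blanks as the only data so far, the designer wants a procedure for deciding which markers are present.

Anti-GFP gates of this kind rise in potential after meeting nontarget proteins, even though BSA was present and the proteins seem to wash away. Where binding lowers a sensing gate's potential, subtracting an unshared control rise imitates or exaggerates binding. One shared control can thus distort all three channels, and a few millivolts matter when signals may be only about 10 mV. PBS blanks contain no protein and cannot expose the error.

After coupling, rinse with coupling buffer and 1× PBS, then **store all four gates overnight at 4 °C in 10 nM lysozyme in 1× PBS**. In buffer, this suppresses the rise while sensing gates remain responsive.

The next day, wash, incubate in 1× PBS for 15 minutes, wash again and record baselines in 0.001× PBS. Apply samples at physiological ionic strength for 15 minutes, then wash and reread in the dilute buffer. Challenge the sensing gates with nontarget protein too.

The benefit is not established in saliva, so examine each gate's own response before subtracting. Call a marker present when its gate's response lies more than three standard deviations beyond the mean control response.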